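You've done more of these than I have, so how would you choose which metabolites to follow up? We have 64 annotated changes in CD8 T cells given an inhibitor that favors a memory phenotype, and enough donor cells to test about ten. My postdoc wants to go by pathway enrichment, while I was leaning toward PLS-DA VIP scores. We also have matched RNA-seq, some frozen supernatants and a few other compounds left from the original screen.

I'd use neither as the main filter. VIP scores mostly restate which metabolites differ and are unstable in small datasets, while enrichment depends heavily on what you could annotate. Your leftover compounds are more informative, because they can show which changes track with memory.

1. Keep changes in either direction that are consistent across donors and confidently identified, merging duplicate adducts and confirming finalists against standards.
2. If you can spare cells, profile one or two other active compounds and an inactive one, ideally a close analog that still reaches the target. Favor changes shared only by the actives, even modest ones, and sample early, since slower proliferation alone shifts many metabolites.
3. Run the supernatants against fresh medium to see what is consumed or released. Integrate each candidate in the raw data without an intensity threshold, since dilution can hide released molecules. Promote those that rise with the inhibitor, even if they fell in cells, but don't exclude undetectable ones.
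4. Use the RNA-seq and enrichment to break ties, looking for matching enzyme or transporter changes. Unchanged transcripts shouldn't disqualify anything.
5. Choose ten that you can buy, with no more than two or three per pathway.

If more profiling isn't feasible, rank on supernatant evidence and donor consistency, reserving slots for both directions.

Add each candidate to untreated cells to look for mimicry, including those that fell. Many decreases just reflect consumption or reduced synthesis, but an exported signal can fall too. Also add those that fell alongside the inhibitor to look for reversal. Three doses in 96-well plates will stretch your cells. Read CD62L and CCR7 with viability and a division dye, so that stalled cells don't pass as memory.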